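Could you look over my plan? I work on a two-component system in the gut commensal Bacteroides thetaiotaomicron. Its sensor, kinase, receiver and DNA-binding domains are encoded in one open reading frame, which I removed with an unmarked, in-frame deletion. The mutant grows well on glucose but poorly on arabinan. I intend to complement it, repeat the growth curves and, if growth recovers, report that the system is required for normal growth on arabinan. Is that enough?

Growth curves like yours arise when a deletion leaves general metabolism intact but disrupts the use of one substrate. With two-component systems, that can reflect either lost signalling or interference from a surviving partner. When the kinase and regulator are separate proteins and only one is removed, the other may exchange phosphate with the wrong partners. Complementation would cure either problem, so those systems need a double deletion before you call them required.

Your kinase and regulator belong to one polypeptide, and you removed its whole coding sequence. No partner survives, so your plan is enough. Carry it out as follows.

1. Sequence across the deletion to confirm that the junction is as designed.
2. Return the intact gene under its own promoter on a single-copy integrating vector, aiming for near-native expression.
3. Put the empty vector at the same site in both the parent and the mutant.
4. Choose your main readout, such as maximum growth rate, and decide beforehand how large a reduction would matter.
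5. Grow independent starter cultures of all three strains on glucose. Wash them and inoculate arabinan and glucose media at equal densities. Run the anaerobic growth curves together, including uninoculated blanks.
6. Estimate how the mutant and complemented strain differ from the parent and from each other, with confidence intervals. Call the rescue complete only if the interval against the parent excludes a meaningful shortfall.

If the arabinan defect repeats and the restored gene corrects it, report that the system is required for normal growth on arabinan in this medium. The glucose curves will show whether the strain also has a general growth problem. If rescue fails, check expression of the restored gene and the genes flanking the deletion before drawing a conclusion.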